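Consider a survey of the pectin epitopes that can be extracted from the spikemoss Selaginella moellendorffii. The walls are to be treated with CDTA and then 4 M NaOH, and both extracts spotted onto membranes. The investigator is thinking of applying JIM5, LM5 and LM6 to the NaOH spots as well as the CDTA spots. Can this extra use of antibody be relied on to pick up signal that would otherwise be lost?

Yes, in this species it can. The signals for homogalacturonan (JIM5), galactan (LM5) and arabinan (LM6) can come mainly from the NaOH extract, so a survey confined to CDTA can miss most of each. Although alkali removes methyl esters, JIM5 still binds in this extract. Why CDTA releases so little is unsettled. The pectin may be associated differently with other polymers, or the wall may be hard to penetrate.

Extract 10 mg of alcohol-insoluble residue with 50 mM CDTA at pH 7.5, followed by 4 M NaOH containing 0.1% v/v NaBH4. Apply all three antibodies to both extracts, and compare unsaturated signals for equal starting masses. It is also worth trying LM19, which recognizes unesterified homogalacturonan, beside JIM5 on the alkali extract.

The result describes only what was extracted. Spikemoss walls can retain most of their pectic sugars after both solvents, so any claim that pectin is scarce requires galacturonic acid measurements on the starting material, extracts and residue. For the survey proposed here, spend the extra antibody and probe both extracts.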